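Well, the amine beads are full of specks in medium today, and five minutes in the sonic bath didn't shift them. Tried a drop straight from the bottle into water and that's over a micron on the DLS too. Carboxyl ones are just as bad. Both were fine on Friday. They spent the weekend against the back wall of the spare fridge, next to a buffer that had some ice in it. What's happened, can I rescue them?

They almost certainly froze against the fridge wall. Growing ice forces latex beads together, usually irreversibly, which explains why both types are aggregated even in water. I'd order replacements today.

- For one last try, sonicate an aliquot in water for 10 to 15 minutes, keeping it cool. Trust it only if size and PDI return to their earlier values and hold overnight.
- If you're stuck, remove clumps with a gentle spin or a filter well above the bead diameter. Remeasure size and concentration, since you may lose most of the material, and use it only for pilots.

Keep new bottles at 2 to 8 °C on a middle shelf, away from the walls, with a min/max thermometer. Check any antibodies or enzymes stored nearby, too.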